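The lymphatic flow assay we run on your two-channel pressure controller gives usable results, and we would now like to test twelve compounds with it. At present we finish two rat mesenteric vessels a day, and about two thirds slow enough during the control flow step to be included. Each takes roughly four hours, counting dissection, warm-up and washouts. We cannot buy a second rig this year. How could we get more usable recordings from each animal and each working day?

I would start by keeping the rig for recording only and rejecting weak responders early. Three vessels a day is a realistic target.

- Dissect four to six segments per rat and hold the spares in albumin-containing saline at 4 °C. Overnight storage could give you a second day, once you have checked that the flow response survives.
- Cannulate and warm the next vessel in a spare chamber, pressurised to 3 cmH₂O from a simple reservoir. Stopcocks let you transfer it without losing pressure.
- Run the control flow step as soon as pumping is steady, and replace failures immediately using a fixed threshold.
- Improve the pass rate by using clean, resistance-matched pipettes and excluding bubbles, which damage the endothelium.
- Cut two-valve segments, since longer ones often barely respond at modest gradients, probably because they get less shear. If you need the length, pilot 1 mM L-arginine in the perfusate to enhance the nitric oxide response. Omit it when testing NO synthase inhibitors such as L-NAME, because it competes with them.
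- Screen with one near-maximal gradient for about five minutes, before and after one compound concentration. Drop the final washout and go straight to calcium-free solution.

Save full concentration curves for the hits, and test a second compound on a vessel only if the first demonstrably washes out. Include vehicle time controls, since vessels selected for strong responses tend to respond less on repeat.

Spread each compound across different rats and count animals as your replicates. Twelve compounds plus vehicle at five rats each means 65 recordings, or about six to seven weeks at two usable vessels a day.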